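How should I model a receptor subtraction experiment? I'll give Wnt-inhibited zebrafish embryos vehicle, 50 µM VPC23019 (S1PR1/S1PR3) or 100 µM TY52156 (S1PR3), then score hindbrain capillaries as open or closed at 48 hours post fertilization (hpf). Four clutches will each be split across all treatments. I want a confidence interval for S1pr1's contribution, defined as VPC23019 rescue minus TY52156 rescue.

Best answer: Clutch variation won't bias the comparison, because every clutch supplies every arm.

Subtracting one inhibitor from another, however, works only if their targets differ by exactly the protein of interest. When those targets were mapped in another species, the overlap may be different, possibly through altered binding sites or drug access, and the subtraction can cancel the very effect you want.

Your mammalian labels put S1PR1 in one arm, but in fish both drugs inhibit it. You could get a tight interval around zero even if S1pr1 explained all the rescue.

The available evidence, which is thin, makes TY52156 selective for zebrafish S1pr1 at your dose, and VPC23019 an apparent blocker of S1pr1, S1pr2, S1pr3a and S1pr5a. Verify that before fixing your contrasts. Inject each receptor's mRNA into separate one-cell embryos, treat from 5.5 to 24 hpf, and see which phenotypes each drug rescues relative to vehicle. If TY52156 rescues only s1pr1, make TY52156 versus vehicle your primary contrast, in a binomial model accounting for embryo and clutch, and back it with an s1pr1 knockout.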